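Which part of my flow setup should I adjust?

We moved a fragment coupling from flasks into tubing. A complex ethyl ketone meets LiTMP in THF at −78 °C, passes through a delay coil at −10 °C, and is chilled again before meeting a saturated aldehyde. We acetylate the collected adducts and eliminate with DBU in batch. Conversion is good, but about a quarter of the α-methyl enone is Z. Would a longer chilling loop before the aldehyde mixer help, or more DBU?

Cool the delay coil first. Enolizing such ketones above −30 °C can give roughly 3:1 E/Z, and you cannot count on later chilling or DBU to erase that history. Keep the stream at −50 °C or below, checked with an inline probe, and add aldehyde at −78 °C. Flask timings are 30 minutes at −78 °C followed by 20 at −50 °C, but these are not established for flow, so check conversion. Then take a small sample through elimination and integrate its crude β-vinyl signals, where E normally lies downfield.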